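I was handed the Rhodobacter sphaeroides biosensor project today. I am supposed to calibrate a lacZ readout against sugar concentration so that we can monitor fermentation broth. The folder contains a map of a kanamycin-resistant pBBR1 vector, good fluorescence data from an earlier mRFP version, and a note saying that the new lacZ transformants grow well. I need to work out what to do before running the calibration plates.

My temptation is to trust the red version, but it carries different cargo. In R. palustris CGA009, kanamycin holds pBBR1-mRFP as well as gentamicin does, yet can drop below one plasmid per chromosome with lacZ or an RSF1010 origin. There I would simply start with gentamicin at 300 µg/mL. I cannot assume that either the preference or the dose carries over to Rhodobacter.

So I need my own comparison. I'll put wild type in each drug under calibration conditions, note when growth stops, and spread the cells on plain medium for ten days. I want the drug that stops them soonest and lets nothing come back.

The deciding test is the finished lacZ sensor with each marker. I'll take total DNA from independent transformants in mid-exponential growth and quantify the marker and a single-copy chromosomal gene, accepting qPCR efficiencies of 90–110%. If marker divided by chromosome comes out under one, my calibration would partly measure plasmid loss, however healthy the cultures look. In that case I'll switch markers before touching the dose. If kanamycin passes, I can keep it.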